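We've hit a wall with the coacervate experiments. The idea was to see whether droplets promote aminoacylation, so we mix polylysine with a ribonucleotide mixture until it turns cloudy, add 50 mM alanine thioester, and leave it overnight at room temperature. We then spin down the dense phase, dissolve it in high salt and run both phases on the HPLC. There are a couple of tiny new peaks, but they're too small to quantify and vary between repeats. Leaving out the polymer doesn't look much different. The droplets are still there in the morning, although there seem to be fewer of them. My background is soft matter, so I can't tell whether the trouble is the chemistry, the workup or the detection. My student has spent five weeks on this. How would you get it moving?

My best bet is that you make little ester and lose much of it before detection. Nucleoside 5'-mono-, di- and triphosphates react poorly with thioesters compared with plain nucleosides or RNA ends, probably because the extra charge makes the ribose diol harder to deprotonate. This may not hold in every system, so check it in step 2. Aminoacyl esters also hydrolyse within hours or less around neutral pH, and a nucleotide mixture spreads what survives over many peaks. I'd set the droplets aside for a week and establish a positive control.

1. Check the chemistry without a workup. Try 20 mM uridine and 200 mM thioester in 200 mM MES at pH 6.5, with 10% D2O. Follow it by proton NMR at about 1, 4, 8 and 24 hours, looking for new ribose signals downfield of the parent ones. If none appear, check the thioester's purity and the pH, since both its salt and its hydrolysis can acidify the mixture.

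2. Check detection on that same sample. Quench to about pH 3 with cold formic acid and inject promptly onto an aqueous-compatible C18 column with an acidic eluent. If NMR shows ester and HPLC doesn't, fix the method. Then repeat with one of your nucleotides, which may need ion pairing for retention. Ester peaks should be 71 Da heavier and disappear after brief treatment at pH 10. An NMR yield far below uridine's points to the substrate.

3. Check the workup by spiking a known amount of ester into blank droplets and processing immediately. If recovery is poor, use cold, acidified salt solution and dilute before injection, because salt distorts early peaks.

4. Bring the droplets back with a single nucleotide, such as ADP or ATP. If it reacts poorly, add a short RNA with a free 2',3'-diol as the substrate, since uridine may barely concentrate in droplets. Quench whole reactions at each time point, with and without polymer at matched pH. The dense phase may be only a percent of the volume, so even strong local enhancement can barely change the overall yield. Once totals are reproducible, measure the phases separately.

Fewer droplets by morning probably reflects coalescence and settling. However, the thioester also adds salt, so check by microscopy whenever you raise its concentration. If the droplets dissolve at useful loadings, try longer polylysine or replace the nucleotide entirely with short RNA, which gives more salt-tolerant coacervates.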